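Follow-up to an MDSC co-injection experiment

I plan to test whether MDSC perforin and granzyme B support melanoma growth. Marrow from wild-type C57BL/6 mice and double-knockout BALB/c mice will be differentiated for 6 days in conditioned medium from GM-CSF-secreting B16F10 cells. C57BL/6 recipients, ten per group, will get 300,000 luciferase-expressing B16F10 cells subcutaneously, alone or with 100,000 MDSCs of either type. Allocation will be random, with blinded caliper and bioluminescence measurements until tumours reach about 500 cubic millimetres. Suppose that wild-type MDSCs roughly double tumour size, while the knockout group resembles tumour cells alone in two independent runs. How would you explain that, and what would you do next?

The tempting explanation is that MDSCs need perforin and granzyme B to help the tumour, but I see two differences between these cell preparations. The wild-type cells are C57BL/6, with H-2b, and match their hosts. The knockout cells are BALB/c, with H-2d, and are fully MHC-mismatched. Immunocompetent recipients can attack them through NK cells within days and alloreactive T cells within about a week. Eliminated MDSCs would leave growth resembling tumour cells alone, whatever their genotype.

Could they finish their work before rejection, or suppress it? Transferred MDSCs are short-lived and may act early, so that is possible. But I cannot count on 100,000 cells escaping a strong alloresponse during tumour establishment, and the resulting local inflammation could itself cancel a growth benefit. Strain differences in MDSC differentiation add to the problem. These effects could readily account for the entire twofold difference, and a second run would reproduce them.

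I would conclude that syngeneic wild-type MDSCs promote growth, while the knockout result is confounded, with rejection a likely explanation. It does not establish a role for either protein.

Next I would repeat the experiment with double-knockout marrow on a C57BL/6 background, or edit both genes in C57BL/6 progenitors alongside control-edited cells. I would include wild-type BALB/c MDSCs, because their failure to promote growth would show that strain alone explains the original pattern. I would also compare subset composition and track labelled cells through the first week. Only if matched knockouts lost the effect would I move on to single knockouts and mechanism.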